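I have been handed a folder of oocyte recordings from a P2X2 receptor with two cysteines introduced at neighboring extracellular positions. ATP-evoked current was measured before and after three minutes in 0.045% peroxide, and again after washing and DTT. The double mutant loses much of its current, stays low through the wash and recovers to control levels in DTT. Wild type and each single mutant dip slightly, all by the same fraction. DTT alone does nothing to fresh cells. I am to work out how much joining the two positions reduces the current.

A drop in current after peroxide can come from three sources. The native channel may run down or react, the two new cysteines may bond, or either cysteine may oxidize on its own, possibly to a sulfinic or sulfonic acid that DTT cannot reduce. Dividing by wild type removes only the first. When the third is present, it gets credited to the bond and the effect comes out too large.

Is it present here? I would see a single mutant losing more than wild type and failing to regain that extra loss in DTT. I would then want fresh cells treated with 1 µM copper sulfate for about 40 seconds, which can link a close pair while sparing the controls, though that needs checking at each site. But both single mutants in this folder match wild type. Peroxide is suitable, and I can normalize in the usual way.

First, I calculate R for each oocyte as the baseline-subtracted ATP response after peroxide divided by the response before it, and average within each construct.

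Second, I set the response expected without a bond. In general, assuming independent effects, R_expected = R_single1 × R_single2 / R_wildtype. With all three controls equal, that is simply R_wildtype.

Third, I calculate inhibition as 1 − R_double / R_wildtype, carrying through the uncertainty in both means.

Fourth, I document why I attribute this to a link. The extra loss needs both cysteines, survives washout and reverses with DTT. The lack of response to DTT alone gives me no sign of bonds formed beforehand.

Finally, I report the number as inhibition of whole-cell current. I cannot give inhibition per channel without knowing the fractions linked before and after treatment. The recordings I have are enough for this job, so I will start on the ratios.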